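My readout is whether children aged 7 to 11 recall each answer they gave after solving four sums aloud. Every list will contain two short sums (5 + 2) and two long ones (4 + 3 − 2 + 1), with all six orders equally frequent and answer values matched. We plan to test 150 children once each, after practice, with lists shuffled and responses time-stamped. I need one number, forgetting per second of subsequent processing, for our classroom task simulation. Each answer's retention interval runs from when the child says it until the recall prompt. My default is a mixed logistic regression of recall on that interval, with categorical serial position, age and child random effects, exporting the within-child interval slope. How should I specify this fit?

The fit depends on what makes the interval vary once serial position and child are accounted for. Mostly, it will be how many long sums follow the answer. Position adjustment handles primacy and recency, and matching answer values removes differences in the numbers being remembered.

However, with exactly two long sums per list, what follows an answer depends on the sum that produced it. In first position, a short sum is always followed by two long ones, and a long sum by only one. Answers to long sums thus have shorter intervals. They may also be remembered differently, because intermediate totals compete with them or extra effort strengthens them. Your default slope would absorb that difference, which could hide or exaggerate forgetting. Using all six orders equally does not remove this link.

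Adding the answer's own sum length looks like the remedy, but consider the comparisons that remain. At a given position and own length, one more long sum afterwards always means one fewer beforehand. Earlier long sums could affect recall too, through interference or by changing how many earlier answers are still being held. Since earlier, own and later long sums always total two, their three effects cannot be separated. Timestamps add variation, but it comes largely from hesitation, difficulty or rehearsal, which may themselves relate to memory.

As you have not tested yet, you can remove this constraint cheaply. Make each sum independently short or long, using all sixteen patterns equally often. Then fit the mixed logistic regression with categorical position, age, own sum length, number of preceding long sums and the interval centred within child. Include each child's mean interval separately, with child random intercepts and interval slopes, and a random intercept for each administered list.

Export the average within-child interval coefficient from that sixteen-pattern design, with its uncertainty, as the change in log odds of recall per additional second of this kind of arithmetic.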